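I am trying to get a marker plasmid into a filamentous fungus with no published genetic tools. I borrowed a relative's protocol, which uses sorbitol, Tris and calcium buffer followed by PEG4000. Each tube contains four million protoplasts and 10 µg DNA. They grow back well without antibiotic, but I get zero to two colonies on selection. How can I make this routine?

Most people would adjust the PEG while keeping sorbitol, or switch to whichever sugar gives the best regrowth. Both moves can miss the answer. An unsuitable sugar can hold every PEG treatment near zero, and excellent regeneration does not show that DNA gets in.

Instead, prepare three versions of your buffer, with mannitol, sorbitol or sucrose at 200 g/L. Use each to suspend protoplasts and to make matching 20%, 40% and 60% PEG4000. Run the nine combinations in triplicate from one protoplast batch, with equal DNA and one plating medium. Adopt the combination giving the most transformants, as the sugar alone can shift yield by tens of times.

Mannitol needs warming and may crystallize, but include it anyway. With 40% PEG it is the starting choice for Ilyonectria, although support is narrow and many fungi do well in the other sugars. Add an equimolar comparison too, since your sucrose will be 0.58 M and the others 1.10 M.

Afterwards, optimize the plating medium separately and confirm your colonies by PCR.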